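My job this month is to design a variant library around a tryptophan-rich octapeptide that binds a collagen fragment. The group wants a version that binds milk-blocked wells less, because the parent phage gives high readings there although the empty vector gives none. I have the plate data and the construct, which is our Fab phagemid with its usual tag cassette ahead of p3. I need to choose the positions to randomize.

Before choosing positions, I should check that the peptide needs fixing. Hydrophobic peptides can acquire background in combination with a long tagged linker, which empty vector cannot reveal. I will join the unchanged parent to p3 through just three alanines, then titrate both constructs at equal virion concentrations on target and milk, each beside its empty vector. If only the milk signal falls, the library belongs in the short vector. If it persists, I will investigate plastic and milk binding. The precedent is narrow, so this comparison comes before ordering oligonucleotides.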